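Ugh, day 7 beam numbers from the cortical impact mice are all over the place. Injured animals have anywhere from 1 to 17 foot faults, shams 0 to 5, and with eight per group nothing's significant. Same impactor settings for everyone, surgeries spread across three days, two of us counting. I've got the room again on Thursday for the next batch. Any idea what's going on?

My best bet is variable injury severity, plus scoring noise. Identical settings don't guarantee identical lesions. Check in this order:

1. Both score the same videos blind. If you differ by more than a fault or two, agree on a definition and recount contralateral hindlimb slips per step. Mark each trial as walk, crawl or fail too. Clasping the beam might hide slips, though not in every model, so check whether your injured low scorers crawled.
2. Plot faults by surgery day and surgeon, checking notes for dural tears, bleeding and long anesthesia.
3. Compare faults with lesion size and position, if you have tissue. Small or posterior lesions in low scorers implicate the surgery.

For Thursday, pretrain to steady crossings, film, and average three trials. For new surgeries, standardize craniotomy position, zero the tip on each dura, and balance groups across days. Add baseline and day 1 and 3 tests, since milder deficits can fade by day 7.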